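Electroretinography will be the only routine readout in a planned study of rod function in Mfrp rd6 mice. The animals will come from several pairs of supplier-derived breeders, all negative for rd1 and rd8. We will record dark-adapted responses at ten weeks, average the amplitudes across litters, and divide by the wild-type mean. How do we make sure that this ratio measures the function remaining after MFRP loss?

Genotype the breeders for Pde6b rd10 and use only noncarriers. The need for this follows from how inheritance feeds into your average.

A commercially sourced rd6 colony can carry rd10. It lies in exon 13, so an assay for rd1 in exon 7 passes it unnoticed. A carrier transmits it to half its offspring, and two carriers therefore produce homozygotes with probability 1/2 × 1/2 = 1/4. These mice lose the outer nuclear layer by six weeks and have undetectable scotopic responses by ten.

Let A be the mean amplitude of the other rd6 mice, and f the fraction of rd10 homozygotes. The pooled mean is then:

(1 − f) × A + f × 0 = (1 − f) × A.

For litters from two carriers, expect a mean about a quarter too low. Recording more mice does not remove this bias. Discarding flat traces leaves the carriers in the colony, and whether a single copy has subtle or late effects is unsettled. Choosing two noncarrier parents sets f to zero and removes carriers too, which gives this procedure.

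1. Sanger sequence Pde6b exon 13 in every breeder and any severe outlier. Read c.1678C>T on the coding strand, and keep C/C breeders.
2. For C/T or T/T breeders, first try C/C replacements, or outcross and select rd6 homozygotes lacking rd10. Reexamine earlier recordings for inflated severity, and trace the allele through founder DNA and breeding records.
3. If you cannot genotype, arrange optical coherence tomography at four and six weeks. Severe thinning or detachment is a workable sign of homozygotes. Carriers go unrecognized, so retire both parents of affected pups.
4. For outliers that are not T/T, test other known alleles. If needed, sequence affected and unaffected relatives' genomes at about 30-fold coverage, filter coding variants under recessive and dominant models, and confirm the candidate in additional animals.

Calculate the ratio from offspring of C/C pairs, and genotype each import before it breeds.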